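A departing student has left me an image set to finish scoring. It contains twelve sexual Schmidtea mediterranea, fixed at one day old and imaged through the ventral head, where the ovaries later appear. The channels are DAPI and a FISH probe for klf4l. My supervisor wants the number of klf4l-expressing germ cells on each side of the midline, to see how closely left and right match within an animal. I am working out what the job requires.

Most people would simply count the labeled cells on each side, and after thinking it over, I will do the same.

This region gives trouble when hatchling germ cells are identified by nanos alone, since more than half of the nanos cells lack piwi-1 and are probably somatic. My probe is klf4l, though. At this age, cells expressing it should already carry both nanos and piwi-1, so the suspect population never enters my count. It labels only a bit over half of the female germ cells, but that subset is precisely what I was asked about. No extra stain or scaling is called for.

I will draw the midline and matching left and right boundaries from DAPI, keeping the eyes out, and confirm that both sides were imaged to full depth. Next I will page through the slices and tag each nucleus ringed by klf4l once. Finally, I will plot left against right and summarize the paired differences across the twelve worms. The axes will read "klf4l-positive germ cells."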